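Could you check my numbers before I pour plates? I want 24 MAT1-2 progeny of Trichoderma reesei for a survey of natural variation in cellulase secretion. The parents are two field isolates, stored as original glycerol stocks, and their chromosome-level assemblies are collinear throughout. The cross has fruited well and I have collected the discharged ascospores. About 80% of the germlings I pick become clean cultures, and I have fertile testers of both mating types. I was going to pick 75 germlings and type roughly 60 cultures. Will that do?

Start with the parents' history, because it decides what fraction you can plan on. A parent that has been heavily mutagenized or carries rearrangements can lose some meiotic products, leaving one mating type scarce among survivors however randomly you pick. Yours are original field isolates with collinear chromosomes. The usual 1:1 expectation is appropriate, and your plan is sound.

1. Set the MAT1-2 fraction to p = 0.5. You do not need a separate pilot or a pessimistic allowance for skew.

2. Allow for chance. For k = 24 wanted progeny, the average requirement is k/p = 48 cultures, but that number would leave you short nearly half the time. For about 95% assurance, take the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5. At n = 60, the left side is 23.6, just above the required 23.5.

3. Allow for handling losses. Dividing 60 by your establishment rate of 0.80 gives 75 germlings, as you proposed. If fewer than 60 establish, make up the difference from another plate.

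4. Spread about 30 ascospores on each water-agar plate and incubate at 30°C for at least 48 hours. Contaminating conidia barely develop on this medium. Pick every germling on each plate you use, even if finishing a plate takes you past 75, so that you do not favour fast growers.

5. Purify the isolates and cross each with both testers. An isolate that fruits with the MAT1-1 tester is MAT1-2. Repeat any test in which neither pairing fruits.

6. Compare the observed fraction and its binomial interval with 0.5. With 60 cultures, the 95% interval extends roughly 13 percentage points either way, so a modestly uneven split is ordinary sampling variation.

Go ahead and pour the plates. You can expect about 30 MAT1-2 cultures, from which to choose your 24 at random.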